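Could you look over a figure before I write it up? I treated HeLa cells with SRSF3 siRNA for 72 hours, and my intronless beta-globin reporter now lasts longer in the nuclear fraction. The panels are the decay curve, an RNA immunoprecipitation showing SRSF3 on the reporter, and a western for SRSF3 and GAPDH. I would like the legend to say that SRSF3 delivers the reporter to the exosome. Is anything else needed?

Your western stops at SRSF3 and GAPDH, yet this knockdown in HeLa also depletes the exosome adaptor NEXT. That loss could account for much or all of the slower decay, whatever the immunoprecipitation shows. Rerun both lysates for its subunits RBM7, ZCCHC8 and MTR4, adding the core exosome protein RRP40. Include a dilution series of control lysate so that you can judge partial losses. If any subunit is reduced, show it and write: "SRSF3 promotes reporter turnover, either directly or by maintaining NEXT levels." Both routes may operate.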